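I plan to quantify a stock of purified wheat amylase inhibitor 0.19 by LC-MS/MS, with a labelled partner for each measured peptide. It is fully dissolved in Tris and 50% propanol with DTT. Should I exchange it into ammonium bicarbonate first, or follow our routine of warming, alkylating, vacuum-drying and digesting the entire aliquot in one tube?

Most people would worry about Tris suppressing ionisation, but your labelled peptides compensate for that.

What caught my eye was a solvent often used to separate proteins. Whenever a sample is divided and only one part is kept, components that favour the other part are undercounted. With flour, hot propanol/Tris/DTT followed by acetone precipitation can yield less inhibitor than mild bicarbonate, especially 0.19, 0.53 and WASI, while recovering nearly all the bulk protein. Incomplete solubilisation may explain it. Reports are mixed, so people starting from flour should test both routes.

Your protein, though, is already in solution, and you leave behind neither a residue nor a supernatant. Drying removes the solvent and keeps the protein, whereas a buffer exchange would introduce somewhere to lose it. Follow your routine: add the labelled peptides, reduce, alkylate, dry and digest overnight with trypsin in the same tube.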